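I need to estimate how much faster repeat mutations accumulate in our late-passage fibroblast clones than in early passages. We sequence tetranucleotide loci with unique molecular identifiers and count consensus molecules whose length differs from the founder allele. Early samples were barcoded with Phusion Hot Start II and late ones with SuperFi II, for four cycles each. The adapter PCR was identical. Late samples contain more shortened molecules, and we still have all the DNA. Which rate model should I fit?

Hold off on fitting, because passage is confounded with barcoding enzyme. SuperFi II can roughly double slippage artifacts relative to Phusion, although both proofread and carry DNA-binding domains. Barcoding can outweigh the much longer adapter PCR, and consensus retains the proportional difference, so stutter could explain your shortened molecules.

The gap may vary by lot and locus. Measure it by barcoding one early sample with both enzymes and calculating one-repeat-short molecules over all assigned molecules per locus. Then remake every passage with one Phusion lot and model only the increase over the earliest passage.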